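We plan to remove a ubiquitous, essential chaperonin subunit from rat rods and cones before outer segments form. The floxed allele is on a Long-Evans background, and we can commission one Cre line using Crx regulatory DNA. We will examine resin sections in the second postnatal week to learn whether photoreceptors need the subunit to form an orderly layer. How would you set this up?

Your design lets a single sign of identity decide which cells are altered, in a setting where its exclusiveness hasn't been shown. Such signs are often shared by things nobody thought to examine. Botanists take a pink centre to mean that a root nodule houses symbiotic bacteria, yet chickpeas given the hormone cytokinin can grow pink swellings with no symbionts inside.

Crx activity is your pink colour. Every tissue that switches on the construct will lose a protein it needs, and the combined damage would make the subunit seem more important to photoreceptors than it is.

In mice, the construct matters. Removing both cytosolic HSP90 paralogs with the 12-kb Crx-Cre, which also acts in retinal pigment epithelium (RPE) and brain, causes retinal whorls, stunting and early death. The 219-kb BAC-Crx-Cre preserves layering and growth while still blocking outer segments, so it is the mouse driver to use. That evidence covers one gene pair, and RPE deletion is only a plausible explanation for the whorls.

For rats, this is grounds for suspicion. I would commission a large BAC construct and cross each founder line to a tdTomato reporter. Inspect RPE, brain and bipolar cells, and require labelled photoreceptors with unlabelled RPE before breeding knockouts.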